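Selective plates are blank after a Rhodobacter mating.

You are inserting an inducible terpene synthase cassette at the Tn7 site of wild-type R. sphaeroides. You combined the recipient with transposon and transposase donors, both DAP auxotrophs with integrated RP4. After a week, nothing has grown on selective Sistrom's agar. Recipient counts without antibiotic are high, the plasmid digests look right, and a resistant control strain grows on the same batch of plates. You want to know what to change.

**Likely cause.** Triparental delivery can be too inefficient in this species to give any colonies, so recloning is unlikely to help.

**First fix.** Add a DAP-auxotrophic helper carrying pEVS104, although the donors already have RP4. Wash cultures and adjust to OD600 3. Combine 1 mL recipient with 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Pellet at 4,000 × g and spot on antibiotic-free DAP agar at 30°C, trying four hours and overnight. Resuspend in 1 mL and plate dilutions and the concentrated remainder on selective Sistrom's agar without DAP.

**For higher yield.** Introduce a pBBR1 plasmid constitutively expressing tnsABCD into the recipient first, since transient transposase is probably limiting. Grow it under plasmid selection and mate in the transposon. Then grow integrants unselected for 24 hours and patch twenty. Expect roughly a third to have lost the plasmid.

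**Verification.** Both fixes rest on limited evidence, so run your original cross alongside them. Check the junction by PCR, measure cargo expression, and compare growth with the parent.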